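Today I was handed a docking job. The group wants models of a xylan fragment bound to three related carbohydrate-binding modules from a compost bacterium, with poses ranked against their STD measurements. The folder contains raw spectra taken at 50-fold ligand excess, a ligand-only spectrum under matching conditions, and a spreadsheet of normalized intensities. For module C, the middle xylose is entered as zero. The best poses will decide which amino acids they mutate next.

That zero would make me reject poses burying the middle xylose, but binding exchange might have broadened a real contact beyond detection. Before scoring anything, I'll lay each module's off-resonance spectrum over the ligand-only one and compare every peak's width and height. If that xylose broadens severely and selectively with C, I'll discard C's percentages, since they were scaled to whatever survived. I'll instead favor poses that explain both the broadened residue and those with clear STD, without deriving distances from broadening. If it stays sharp, "no contact detected" stands.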